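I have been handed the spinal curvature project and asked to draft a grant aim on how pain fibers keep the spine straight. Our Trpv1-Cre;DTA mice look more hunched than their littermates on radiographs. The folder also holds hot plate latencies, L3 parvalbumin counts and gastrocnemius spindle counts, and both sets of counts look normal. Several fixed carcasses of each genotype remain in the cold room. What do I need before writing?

The aim assumes that position sense in the trunk is intact, and nothing in my folder tests that. Proprioceptors differ in gene expression according to their target muscle. Embryonic Trpv1 expression switches Cre on in some that serve the back, exactly where these mice look abnormal. Gastrocnemius cannot report on them, and they are too small a minority at L3 to move the total much.

I will go back to the carcasses. From both genotypes I need T6-T9 ganglia, to count cells positive for parvalbumin and Runx3. I also need matched regions of erector spinae, labeled for VGLUT1 and neurofilament, to total the innervated spindles and tendon organs. Percent innervation would hide spindles that never developed. Finally, I will count VGLUT1 contacts on ChAT-positive motor neurons, comparing the back-supplying median column with the limb-supplying lateral column in the same lumbar sections.

If the back measures fall, I cannot credit the hunch to pain fibers alone. That would not prove proprioceptor loss causes it either, so the aim would have to separate the two explanations.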